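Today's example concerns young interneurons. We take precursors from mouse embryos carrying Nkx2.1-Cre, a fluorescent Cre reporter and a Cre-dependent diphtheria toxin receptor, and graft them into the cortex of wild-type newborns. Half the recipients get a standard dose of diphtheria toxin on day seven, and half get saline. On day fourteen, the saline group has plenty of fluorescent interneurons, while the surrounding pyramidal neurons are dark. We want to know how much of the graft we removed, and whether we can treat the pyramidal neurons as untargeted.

Dark cells at the endpoint can mislead you when they carry both the driver and the receptor allele. They may have recombined earlier and made enough receptor to die, although their fluorescence has faded. Our recipients, however, are wild type. Their pyramidal neurons have no receptor allele to switch on at any age, so an earlier reporter map would add nothing. Go ahead and treat them as untargeted. Count fluorescent cells in matched sections, divide the toxin group's mean by the saline group's mean, and subtract from one to get the fraction removed.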